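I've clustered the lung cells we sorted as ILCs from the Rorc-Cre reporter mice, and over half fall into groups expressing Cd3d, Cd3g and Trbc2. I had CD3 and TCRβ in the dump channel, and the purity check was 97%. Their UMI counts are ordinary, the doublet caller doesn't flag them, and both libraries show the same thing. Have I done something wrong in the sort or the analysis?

Most likely those are real T cells that got through the sort, and your analysis is reporting them correctly. Rorc-Cre labels essentially all αβ T cells as they pass through the thymus, while most lung ILCs are ILC2s and largely unlabelled. Sorting on the reporter therefore leaves very few ILCs competing with a huge T cell pool, so a small leak can make up half the sample or more. T cells can downregulate CD3 and TCRβ together, so even a properly stained dump can miss them. The 97% only shows that cells fell back inside your gates, and single T cells would have ordinary UMI counts and pass a doublet caller.

The main alternative is that some are real ILCs, which can express Cd3 genes and unrearranged Trbc transcripts. Don't delete clusters on those three genes alone. Look for Cd3e, Trac, Cd5, Cd6 and Cd8b1 together, and check Trdc and Tcrg-C1 for γδ T cells, which your dump didn't specifically target. Ambient RNA is less likely, as it would spread across all clusters.

The best discriminator is productive TCR rearrangement. If these are 5′ libraries, make V(D)J libraries from the leftover cDNA. With 3′ data, try TRUST4 on the reads, although recovery is poor and a negative means little. Clusters rich in productive receptors are T cells. Remove those, recluster, and check that the remainder has convincing ILC profiles, such as Il7r and Id2 with Rorc and Il23r, or Gata3 and Il1rl1. Those data should still be usable.

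Before sorting again, add CD5 in its own channel, since it stays high on T cells with little surface receptor. Keep only the negative cells, setting the boundary with a fluorescence-minus-one control and the sample's own T cells. Also see whether your sorted events hug the dump boundary, which can reflect understaining or receptor loss during digestion. Titrate at the real cell number, put CD3, TCRβ and TCRγδ in a separate bright channel, and require CD127, though T cells express that too. Stain a fixed aliquot for intracellular CD3ε to check purity independently, and compare digested with undigested spleen to test your enzymes. If you wanted all lung ILCs, drop the reporter requirement.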